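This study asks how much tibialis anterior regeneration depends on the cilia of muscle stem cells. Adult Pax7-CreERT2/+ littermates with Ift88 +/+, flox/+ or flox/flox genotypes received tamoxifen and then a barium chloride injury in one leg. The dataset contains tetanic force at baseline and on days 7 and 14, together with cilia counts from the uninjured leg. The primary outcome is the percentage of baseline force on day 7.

Adult muscle stem cells left with one Ift88 copy can be less often ciliated and regenerate muscle less well. Counting heterozygotes as controls would therefore lower the control mean and understate the knockout effect. Our primary comparison will be flox/flox against +/+ alone.

Heterozygotes will be reported as a partial-loss group. Because evidence on their impairment is sparse, we will estimate it for both force and ciliation as (control − heterozygote)/(control − knockout), using group means. We will not merge them with controls, whatever a significance test shows.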